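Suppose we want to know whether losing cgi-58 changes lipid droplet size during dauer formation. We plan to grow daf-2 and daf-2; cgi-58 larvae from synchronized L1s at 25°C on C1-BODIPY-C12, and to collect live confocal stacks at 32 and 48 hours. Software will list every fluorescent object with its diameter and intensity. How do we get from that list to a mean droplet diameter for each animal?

Start from how the list arises. A larva eats the dye, the dye collects in cellular compartments, and the microscope records wherever it has collected. Intensity reflects the amount of dye, and cannot by itself identify a compartment.

The signal can be written as S = D + G + B, where D comes from droplets, G from gut granules, and B from everything else, including background. Deleting the brightest objects is justified only if they belong to G.

A glo-4 mutant lacks gut granules, so it removes G. If granules supplied the bright pattern, that pattern would vanish. At dauer day 0, however, daf-2; glo-4 looks similar to daf-2, so G is small. Labelled structures also float with the triglyceride-rich fraction of a lysate, which points to D. At 32 hours, fixed stains agree with the live dye, including the enlarged droplets of cgi-58 mutants.

The bright objects are therefore predominantly droplets, and an upper intensity cutoff deletes part of D. At equal dye concentration, a droplet twice as wide holds eight times as much dye, so a cutoff on total intensity would remove the large droplets first and could hide your phenotype.

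The method follows from this.

1. Supply dye from L1, since feeding stops in dauers.
2. Image both strains with identical settings at each time point. Compare only equal ages, because size peaks near 32 hours and has declined by day 0, at 48 hours.
3. Detect objects above background and retain the brightest.
4. For each animal, calculate mean diameter = (sum of object diameters) / (number of objects).
5. Confirm a size difference with fixed BODIPY or Oil Red O.

For any other stage or protocol, test G afresh by asking whether the pattern persists in stage-matched glo-4 animals. At these two time points, calculate the mean with the bright objects included.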